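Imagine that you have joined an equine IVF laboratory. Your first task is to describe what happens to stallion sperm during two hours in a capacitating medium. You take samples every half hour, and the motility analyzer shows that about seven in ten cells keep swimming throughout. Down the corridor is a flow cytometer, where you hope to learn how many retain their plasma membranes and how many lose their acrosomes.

Ask yourselves which cells that instrument will count. Under these conditions the swimmers agglutinate, and the dead mostly drift alone. Stain them live, gate on single cells, and you have selected for the dead. You can expect viability some twenty to thirty points below motility, along with too many reacted acrosomes.

So remember the order: label, fix, disperse. Give the sperm thirty minutes with a fixable amine-reactive dye, which permanently marks the leaky ones. Fix them in two percent paraformaldehyde. Only now can you safely be rough. Wash, apply one percent Triton X-100 for ten minutes, wash again, and stain with FITC-PSA in Accumax to finish separating them. Cells with little viability dye had sound membranes, and cells bright with PSA kept their acrosomes.

Finally, subtract motility from membrane integrity. A swimming sperm is alive, so a deficit beyond a few points should send you to the microscope to find clumps. The evidence here is limited to stallions and short incubations, so validate against motility before going further.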